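How can something happen and leave no signal? In NMR mapping of sugar–protein contacts, a touching atom is seen only if its spectral line stays narrow. Binding can broaden that line beyond detection, probably through exchange between bound and free states.

In young brain organoids, an enzyme that makes the hormone T3 can seem absent when only the medium is sampled, possibly because cells keep or destroy the product. Each measurement carries a hidden condition.

**Exercise.**

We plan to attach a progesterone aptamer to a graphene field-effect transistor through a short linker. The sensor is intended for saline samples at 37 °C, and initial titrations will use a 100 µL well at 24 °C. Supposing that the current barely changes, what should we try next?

**Solution.** Detection here is conditional too, and an unmet condition looks like inactivity. Progesterone is neutral, so binding probably has to move the charged DNA, much as T3 has to leave the cell or a line has to stay narrow. An aptamer that is already folded could be mistaken for a nonbinder.

With cortisol aptamers on hydrogel transistors, temperature can cancel or reverse the signal without stopping binding. On graphene this is only a suspicion, so test it. Run triplicate titrations at several temperatures between 18 and 37 °C with a nonbinding control, and examine silent conditions by titration calorimetry, which should reveal binding if it persists. Keep the aptamer if it responds with dose, either way, at 37 °C, and determine its sign and calibration there.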